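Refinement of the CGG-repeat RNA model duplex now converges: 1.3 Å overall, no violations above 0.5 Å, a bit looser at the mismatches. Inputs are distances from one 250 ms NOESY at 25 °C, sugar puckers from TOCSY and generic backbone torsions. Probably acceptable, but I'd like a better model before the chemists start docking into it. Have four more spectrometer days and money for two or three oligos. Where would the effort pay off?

I'd put the effort into the G–G mismatches, since that is where the chemists will dock. Your 1.3 Å measures precision, much of it probably supplied by the generic torsions. These pairs are usually syn–anti, and the partners can swap roles, so the looseness could be either missing restraints or two states being fitted as one.

First, at no cost, check for the very strong intraresidue H8–H1′ NOE of a syn guanosine. Exchange can broaden it until both bases look anti, so drop restraints based on broadened peaks. Recalculate each orientation separately, without generic torsions at the mismatches and their neighbours, since the syn residue's α and γ may be trans. As a working model, bond the anti imino and amino to the syn O6 and N7, respectively.

I'd divide the four days like this:

- Spend half a day on a temperature series from 5 to 45 °C, watching the mismatch H8 and imino signals for exchange broadening.
- Give a day and a half to D2O NOESYs at about 50, 100 and 150 ms, because spin diffusion distorts distances at 250 ms. If both guanosines look partly syn or broadened at 50 ms, suspect flipping.
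- Use half a day for a water NOESY at 5 °C to establish hydrogen bonding. The syn imino can be visible without being bonded.
- Keep the remainder for the modified oligos, including an aromatic 1H–13C HSQC. A syn C8 lies roughly 4 ppm downfield.

Buy one oligo with N1-methylguanosine on one side of each mismatch, which blocks imino donation and should trap that base syn. 8-Bromoguanosine also favours syn, but you lose that H8. Sharper lines would support flipping and give you a single state to refine. Make the second the reverse arrangement, unless symmetry makes it equivalent, and hold the remaining money until you've seen the spectra. Check that the anti imino, stem shifts and NOEs still match the parent, since modification could impose a new state.

If the mismatches prove sharp and single-state, skip the modifications and buy more native RNA for natural-abundance C–H RDCs in Pf1 phage. These improve the helix geometry, but need about 1 mM duplex and a cryoprobe.

Finish with restrained refinement in explicit water, and compare against the published CGG-repeat crystal structures. Give the chemists five to ten conformers, covering both orientations if the pairs flip, because a ligand may select either.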